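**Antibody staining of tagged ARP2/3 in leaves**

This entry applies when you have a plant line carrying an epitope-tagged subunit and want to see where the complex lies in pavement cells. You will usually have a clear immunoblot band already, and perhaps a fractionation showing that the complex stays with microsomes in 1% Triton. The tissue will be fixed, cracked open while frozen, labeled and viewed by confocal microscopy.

1. **Crosslink first for 20 minutes with fresh 400 µM MBS** (3-maleimidobenzoic acid N-hydroxysuccinimide ester) in PIPES/EGTA/magnesium buffer, pH 6.9, containing 0.05% Triton. Aldehydes alone can let the complex escape, whatever fractionation suggests.
2. Keep 200 µM MBS present during an hour in 2% formaldehyde and 0.5% glutaraldehyde, so anchoring continues. Exclude Tris, glycine and thiols, which consume it.
3. Wash, shatter and permeabilize with 0.1% Triton, which the anchored complex withstands. Saponin is no established substitute for crosslinking.
4. Include a sample lacking MBS, because the supporting evidence is only qualitative.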